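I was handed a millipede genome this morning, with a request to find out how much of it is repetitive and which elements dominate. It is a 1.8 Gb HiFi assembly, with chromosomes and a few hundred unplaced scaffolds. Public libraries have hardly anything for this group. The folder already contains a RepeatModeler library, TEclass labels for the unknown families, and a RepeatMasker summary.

I could copy out the summary, but what in this workflow would have found a long satellite? The library is aimed at interspersed elements, and the masker's tandem search is aimed at short units. Even an empty satellite row would tell me little.

My priority is therefore Tandem Repeats Finder, run by scaffold on a copy with interspersed repeats turned to Ns. I'll start with `2 7 7 80 10 50 500 -d -h -l 10`, try a maximum period of 2000 on one chromosome, and keep that if coverage rises appreciably.

Then I'll merge the hits as zero-based BED and take their union with the RepeatMasker intervals. Union length over assembly length is my answer, and the same intervals go into the softmask. I can't guess the gain, since this animal may have few arrays. Self dot plots of whatever stays unmasked should reveal leftovers.

As for which elements dominate, those forced TEclass labels could inflate a class. I'll mark them provisional, run HiTE too, and give ranges even if the interspersed totals match.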